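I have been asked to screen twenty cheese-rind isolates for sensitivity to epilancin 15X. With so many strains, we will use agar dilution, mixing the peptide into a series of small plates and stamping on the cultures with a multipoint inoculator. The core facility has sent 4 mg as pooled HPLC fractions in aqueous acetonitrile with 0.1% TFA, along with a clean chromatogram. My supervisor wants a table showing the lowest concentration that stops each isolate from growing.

The quick route would be to dry the fractions, add water and pour plates. After all, the leftover TFA would be too dilute to trouble the isolates. But my concern is the peptide, whose basic residues hold on to trifluoroacetate even through repeated drying from water. In that form epilancin 15X can appear considerably weaker than it is, and adjusting for the extra weight will not cure that. I would be putting the same salt into agar as into broth, and could end up calling sensitive isolates insensitive.

I will therefore book the freeze-dryer for five days.

1. I will add enough water for the fractions to freeze solid, dry them and save a small portion.
2. I will dissolve the remainder in 2 mM HCl, avoiding stronger acid to protect the dehydroamino acids. Multiplying µmol of peptide by basic groups and halving gives the mL for one equivalent. Taking 3 kDa and eight groups, 4 mg needs a little over 5 mL, so 12 mL provides roughly two equivalents.
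3. I will freeze the solution in liquid nitrogen and dry it completely overnight. TFA leaves as vapor, and chloride takes its place.
4. I will repeat the acid treatment and drying at least twice more. This is the part I must not shorten.
5. Only then will I make a sterile water stock and measure its concentration, as the original 4 mg will no longer apply.
6. I will pour a twofold series covering 20 to 0.01 µM, plus peptide-free plates, and stamp on the isolates with *Staphylococcus carnosus* as a sensitive control. Once the peptide-free plates have grown, I will record each endpoint.

Mass spectrometry will tell me whether the peptide survived, but confirming the exchange needs ion chromatography or fluorine NMR. The evidence gives no dependable size for the benefit, particularly in agar, so I will also run replicate plates of the saved portion at the same molarities. A one-step difference would be ordinary scatter.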